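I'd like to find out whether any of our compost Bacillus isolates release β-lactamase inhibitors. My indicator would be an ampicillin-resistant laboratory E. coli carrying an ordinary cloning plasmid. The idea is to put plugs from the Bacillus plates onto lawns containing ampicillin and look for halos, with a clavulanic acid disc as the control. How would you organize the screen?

Most people would choose one low antibiotic concentration and trust the negatives once the control gave a halo. That can fail in the Klebsiella plug assay, where 6 µg/mL penicillin G detects clavulanic acid from Streptomyces clavuligerus but soy-grown S. pratensis shows mainly at 60. Neither those doses nor the benefit can be assumed for your system, so check it this way.

First, grow your indicator across a range of ampicillin concentrations. Choose a low one at which the control works and a much higher one, perhaps tenfold, that still permits an even lawn.

Next, put plugs from each culture on both concentrations and on antibiotic-free agar. Include sterile plugs, which should give no halo.

Keep any isolate whose halo requires ampicillin, even if it appears only at the higher level. A halo on plain agar means antibacterial activity that could hide an inhibitor. Confirm candidates by showing that their methanol extracts, but not methanol itself, prevent cell-free enzyme from hydrolyzing nitrocefin.

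Log a negative only after all three plates show no halo, and write the medium and culture age beside it.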